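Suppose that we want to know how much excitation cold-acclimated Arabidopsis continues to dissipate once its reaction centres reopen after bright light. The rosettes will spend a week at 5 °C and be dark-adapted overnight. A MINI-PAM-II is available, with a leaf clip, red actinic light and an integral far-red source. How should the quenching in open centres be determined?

The task calls for comparing two similar signals, one of which must be obtained with the help of an extra stimulus. In any such measurement, the stimulus may act on the apparatus as well as on the specimen. The two actions can be separated by substituting an object that cannot respond.

Here the stimulus is far-red light, and turning on the integral source can raise the intensity of the measuring beam. Fo′ is then exaggerated relative to dark-adapted Fo, and the plants appear to dissipate less than they really do.

Begin, therefore, with an inert fluorescent standard, and determine g = signal with far-red / signal without, at the experimental settings. Measure Fo and Fm in the leaf, induce quenching, and record Fo′ during about ten seconds of far-red. Divide all far-red readings by g, subtract the photosystem I contribution from every reading, and calculate NPQopen = (Fo/Fo′ − 1) × Fm/Fo.

To verify the result, take F′ just before and Fm′ during pulses spaced 30 seconds apart through five minutes of recovery. With centres reopened, each leaf's regression of Fm/F′ − 1 on Fm/Fm′ − 1 should have a slope matching the corrected NPQopen/NPQclosed.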